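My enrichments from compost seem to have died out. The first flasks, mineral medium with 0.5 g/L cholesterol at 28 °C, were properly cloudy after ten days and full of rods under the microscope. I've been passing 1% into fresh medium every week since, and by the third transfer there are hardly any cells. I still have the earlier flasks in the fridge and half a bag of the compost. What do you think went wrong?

Most likely you diluted them out. A 1% transfer needs nearly seven doublings to recover, and your first flasks took ten days with a large inoculum and extra nutrients from the compost. Weekly passage probably outran their growth.

In order of likelihood, I'd address these:

1. The transfers were too small and early. Pass 10% every two to three weeks, once growth is clear. Swirl and carry over solids, because degraders often cling to cholesterol crystals.
2. The compost supplied something your medium lacks. Add trace elements and vitamins, including B12, or 20 to 50 mg/L yeast extract.
3. The original rods grew mainly on compost carbon. Extract a whole spare early culture with ethyl acetate and check for cholesterol loss by TLC or GC against uninoculated medium.

Restart from the earliest refrigerated flask at 10%, with and without the supplements, and give each a matching control without cholesterol. Sustained growth in both cholesterol series points to the schedule, while growth only with supplements points to nutrition. Judge by microscopy or protein, since cholesterol itself clouds the medium, and look at the crystal surfaces.

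Set up a fresh enrichment with about 1 g of compost per 100 mL the same day as a fallback. Once a culture consumes cholesterol through three transfers, plate it and freeze some in 15% glycerol.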